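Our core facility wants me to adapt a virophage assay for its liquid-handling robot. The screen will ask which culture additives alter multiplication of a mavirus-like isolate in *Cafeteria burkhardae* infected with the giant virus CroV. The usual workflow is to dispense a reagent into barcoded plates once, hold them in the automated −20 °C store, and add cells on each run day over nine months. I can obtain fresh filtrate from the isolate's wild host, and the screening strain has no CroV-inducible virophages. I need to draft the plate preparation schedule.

The −20 °C store is what catches my eye, because it puts free virophage through a freeze and thaw before it ever meets a cell. Those plates would contain no infectious virophage. If ice damage is responsible, a protective additive might conceivably help, but I won't stake a screen on that. Nor will I keep returning to the wild host, whose lysates differ in which virophages they contain.

The frozen reagent should be carrier cells. I'll expose the screening strain to fresh filtrate, cleared of CroV, and allow a week of passages for integration. At 0.1–0.3 virophage copies per host genome, I'll isolate clones by limiting dilution, find positives by qPCR and cryopreserve them.

For each block of runs, I'll thaw one chosen clone, induce with CroV, filter, and boost the usually low yield with one passage through unmodified cells plus CroV. First I'll verify from a frozen vial that the product has the right sequence and multiplies only with CroV, keeping live material meanwhile.

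I'll schedule two-week blocks and have the robot dispense virophage from a 4 °C reservoir on each run day.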